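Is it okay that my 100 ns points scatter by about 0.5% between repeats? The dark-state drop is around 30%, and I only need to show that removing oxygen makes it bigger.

Yes, that is fine. A scatter of 0.5% is sixty times smaller than your 30% drop. If you normalise to the 100 ns points, it shifts the calculated drop by only about 0.35 percentage points, so an increase of a few points should be clear, provided the long-pulse points repeat similarly well.

I would go straight to the comparison:

- Measure in air, then after 15 to 20 minutes of purging with humidified argon or nitrogen. Keep the cell sealed or under flowing gas, because oxygen returns quickly.
- Keep the power, focus and pulse settings identical, and normalise each curve to the average of several of its own 100 ns readings.
- Choose a duty cycle low enough for the deoxygenated sample, starting around 0.1%. The dark state lives longer without oxygen, and incomplete recovery between pulses can make the drop look smaller. If halving the duty cycle changes nothing, it is low enough.
- Run three independent pairs and report the mean increase with its spread, since purging will probably vary more than your reference points do.

Finish by letting air back into one sample and measuring again. A return to about 30% is convincing evidence that oxygen removal caused the change and that photodamage did not.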